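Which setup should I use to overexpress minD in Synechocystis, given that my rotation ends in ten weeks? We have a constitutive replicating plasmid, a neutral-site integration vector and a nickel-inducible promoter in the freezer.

I'd put minD behind the nickel-inducible promoter on the replicating plasmid, replacing its constitutive promoter. A plasmid avoids segregation, which could take a month of your rotation, and induction lets you recover clones even if excess MinD disrupts division. Build the constitutive version alongside it, since that is little extra work and gives you a backup.

Assuming the plasmid is mobilizable, I'd plan it this way:

- In weeks 1 and 2, clone and sequence both constructs while growing the recipient culture.
- In weeks 3 and 4, conjugate both plus an empty vector, and select at 30 °C under about 30 to 50 µmol photons/m²/s. Include plates with less antibiotic for the constitutive version.
- In weeks 5 and 6, restreak, check by PCR and start liquid cultures from three clones each.
- In weeks 7 and 8, induce and image, leaving two weeks for delays or repeats.

Strong selection may favor extra plasmid copies and push MinD to lethal levels, so the constitutive strain might tolerate only a tenth of the usual antibiotic dose. To check, start its liquid cultures in twofold steps from the usual dose down to about 1/32, alongside plasmid-free cells. Keep a dose that still selects but allows repeated transfers without lysis (blue supernatant), since early growth can mislead, and use it for the control too.

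For the first induction, try 0, 1, 2.5 and 5 µM nickel at an OD750 of about 0.2, sampling at 24, 48 and 72 hours. Give the empty-vector strain the same doses, because nickel itself stresses cells. Measure diameters and division symmetry in a few hundred cells per condition, and confirm overexpression by RT-qPCR. Avoid a C-terminal tag, since that end anchors MinD to the membrane. Trace metals in BG-11 can cause some leaky expression, so compare uninduced cells with the control too.

If the promoter swap isn't working by the end of week 2, go ahead with the constitutive plasmid alone, and resequence the insert from your clones to catch inactivating mutations. Neutral-site integration is the better choice if someone needs a stable strain after you leave.

Start the recipient culture today, because waiting for healthy cells is an easy way to lose a week.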